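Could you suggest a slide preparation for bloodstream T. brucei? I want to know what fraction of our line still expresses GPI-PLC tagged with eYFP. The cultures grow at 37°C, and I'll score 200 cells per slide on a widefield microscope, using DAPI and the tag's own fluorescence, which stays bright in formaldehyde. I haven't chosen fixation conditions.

You'll be cross-linking a dense layer that lies over your target, and that can make a protein seem absent by shutting out the probe. With GPI-PLC, fixation at 37°C abolishes antibody staining even after Triton, probably because the surface coat is locked together above it. That is why people staining it chill and wash their cells, then fix at 0°C.

For this to spoil a count, though, some reagent has to need a way in. Your label is already attached, and light passes through the coat. The barrier may well form without turning any positive cell negative.

Use an ordinary preparation. Wash in PBS with glucose, fix in 3% formaldehyde for 10 minutes at room temperature, wash twice and settle on poly-lysine. Add DAPI and count, setting your threshold against untagged cells.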